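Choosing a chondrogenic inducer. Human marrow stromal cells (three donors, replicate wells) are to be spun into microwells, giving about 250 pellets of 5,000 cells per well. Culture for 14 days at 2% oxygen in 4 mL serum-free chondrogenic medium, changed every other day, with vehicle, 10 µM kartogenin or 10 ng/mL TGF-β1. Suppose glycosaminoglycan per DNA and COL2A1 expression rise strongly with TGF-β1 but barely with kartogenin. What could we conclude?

My first question is whether the small pellets could handicap kartogenin, since conventional pellets contain far more cells and develop different internal gradients. To reverse this comparison, size would have to remove something that kartogenin needs and TGF-β1 doesn't. Yet 5,000 cells still condense into a three-dimensional aggregate, the 2% oxygen supplies hypoxia, and shorter diffusion distances should improve access for a small molecule. The strong TGF-β1 response would also show that these pellets can make cartilage matrix. Size might shift the magnitudes, but I doubt it could hide a comparably strong inducer.

I also wonder about underdosing, because each well holds about 1.25 million cells. However, 10 µM is at the upper end of the usual kartogenin range, and 4 mL replaced every other day gives repeated fresh exposure. Provided the stock is sound and stays dissolved, depletion is an unlikely explanation. Fourteen days could miss a slow response, but an agent that has barely moved even COL2A1 by then would be a poor practical substitute.

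I would therefore conclude that TGF-β1 is much the more effective inducer for these marrow stromal cells, and that 10 µM kartogenin alone does little beyond vehicle under these conditions. Agreement between matrix per DNA and gene expression supports a real difference in differentiation, and I would choose TGF-β1. That leaves open whether kartogenin helps in combination or protects cartilage in a joint, and whether the TGF-β1 tissue will remain stable or become hypertrophic.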